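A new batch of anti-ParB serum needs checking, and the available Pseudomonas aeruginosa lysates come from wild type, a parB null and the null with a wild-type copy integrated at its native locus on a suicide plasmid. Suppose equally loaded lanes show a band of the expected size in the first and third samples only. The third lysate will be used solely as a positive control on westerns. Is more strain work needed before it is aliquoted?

A western blot reports whether a protein is present in an extract, and roughly how much, without showing whether it works in the cell.

That distinction causes trouble when a band is taken as proof of rescue. On the evidence of one unquantified observation, a P. aeruginosa parB integrant of this kind can look normal on a blot while motility and chromosome segregation remain faulty. Someone studying those traits would measure them directly and restore the locus if rescue fell short.

This lysate only has to supply detectable ParB, which is exactly what a blot tests. Make the usual checks. Confirm that the band runs alongside the wild-type band, that a total-protein stain shows successful transfer in the null lane, and that the signal is clear at your normal exposure. Its absence from the null supports its identity as ParB.

Neither a second crossover nor a motility assay would change the lysate's suitability. Label it with the full genotype, freeze the aliquots and use it as the positive control.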